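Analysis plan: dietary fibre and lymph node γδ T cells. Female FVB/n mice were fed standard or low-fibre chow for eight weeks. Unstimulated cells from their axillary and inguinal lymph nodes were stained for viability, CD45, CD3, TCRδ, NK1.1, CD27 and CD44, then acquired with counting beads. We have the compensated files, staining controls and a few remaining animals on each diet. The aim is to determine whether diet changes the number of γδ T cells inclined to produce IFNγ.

Define the endpoint as the number of live CD27⁺ γδ T cells, whatever their NK1.1 staining. Set the boundary with a CD27 fluorescence-minus-one control.

NK1.1 favours CD27⁺ IFNγ-biased cells in C57BL/6J mice, but in FVB/n lymph nodes it favours CD27⁻ IL-17-biased cells. An NK1.1-based count could therefore attribute a dietary effect to the wrong subset, and counting only double positives would omit relevant cells.

Because evidence for this strain difference is limited and CD27 indicates only a bias, check the assignment by staining stimulated cells from the remaining animals for IFNγ and IL-17A.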